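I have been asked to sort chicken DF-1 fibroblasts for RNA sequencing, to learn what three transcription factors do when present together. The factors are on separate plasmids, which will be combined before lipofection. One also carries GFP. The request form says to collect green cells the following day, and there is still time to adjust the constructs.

Green alone would give me a mixture of factor combinations. Despite abundant plasmid uptake, perhaps only half of expressing cells express all three, and I cannot count on more DNA to fix that. I will give each construct a different color, compensate with single transfections, and draw each gate from a control missing only that plasmid. Then I will collect triple-positive live singlets and recheck their purity. That rough half comes from one human line, so I will measure the triple-positive yield in DF-1 cells before booking sorter time.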